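Read hastily, a flat light-scattering trace says that an additive has saved a protein from freezing damage. In fact the protein may have clumped before recording began, and the additive only stops the clumps growing. One has to spin the sample and see what stays dissolved.

Likewise, bacteria with harmful edits in essential genes linger in early sequencing counts, probably on spare enzyme capacity, and vanish with further growth. What I take from both is that a reassuring observation can demand much less than real success does.

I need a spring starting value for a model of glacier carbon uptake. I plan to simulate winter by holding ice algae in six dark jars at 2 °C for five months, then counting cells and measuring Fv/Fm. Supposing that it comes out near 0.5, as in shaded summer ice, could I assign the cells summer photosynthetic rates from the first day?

That ratio would be my flat trace, and the cells my lingering variants. It tells me the potential of whichever photosystem II units still fluoresce, but the model needs sustained work under light. I would risk overestimating early carbon uptake. The analogies can't tell me by how much.

What is known for these algae is that 0.5 can coexist with undetectable electron transport after long incubation. I'll therefore run rapid light curves before winter and at each sampling, with nine 20-second steps up to saturation, and compare maximum transport rates. If transport is undetectable, I'll restore favourable conditions and repeat the curves for at least a week, since the cells could be dormant. Without curves, I can report surviving variable fluorescence, but cannot enter the cells as active.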